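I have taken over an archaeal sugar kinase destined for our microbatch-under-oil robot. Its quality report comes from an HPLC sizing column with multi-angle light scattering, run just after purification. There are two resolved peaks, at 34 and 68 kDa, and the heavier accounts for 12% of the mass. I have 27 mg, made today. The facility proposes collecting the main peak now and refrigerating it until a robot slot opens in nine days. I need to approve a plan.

Signing this would treat 12% as all the dimer I can get, and a nine-day-old pool as pure monomer. Light scattering tells me what eluted today, but says nothing about whether equilibrium has been reached. With exchange slow enough to give two peaks, dimer might dominate within days, and either isolated pool might turn back into a mixture. Putting drops under oil changes none of that. I need to let the protein age first and separate it just before dispensing.

1. I'll reserve 12 mg at 4 °C, at several mg/mL if it stays soluble, because dilution favours monomer.
2. I'll fractionate the other 15 mg today, omit the valley and set drops from each pool immediately, by hand if necessary. Spare protein gets flash-frozen in small aliquots.
3. I'll inject the reserve daily for at least three days at fixed concentration and volume. The dimer fraction is dimer area/(monomer area + dimer area), taken from the UV trace because scattering overweights heavier species.
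4. Once that levels off, I'll fractionate the reserve. I'll cut the wait short if void material increases or recovery declines, and drop ageing if the ratio never changes. Reducing and nonreducing gels will check for proteolysis and disulfide links.
5. I'll move the robot booking to that day and have plates ready. The dimer gets concentrated and dispensed at once, with the monomer's screens, mass concentration and temperature, since only one may crystallize.
6. I'll reinject both pools after one and three days, and check a thawed aliquot. If they interconvert, all later plates get newly separated or promptly frozen protein.
7. I'll log species and time since elution, and keep plates for months in case better forms appear. If a hit stops repeating, I'll try fresh fractions before altering conditions.

This rests on limited, qualitative experience and has not been shown to beat an unseparated mixture. My kinase could favour monomer or move at another pace, which is why I'm measuring the rate and screening both.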